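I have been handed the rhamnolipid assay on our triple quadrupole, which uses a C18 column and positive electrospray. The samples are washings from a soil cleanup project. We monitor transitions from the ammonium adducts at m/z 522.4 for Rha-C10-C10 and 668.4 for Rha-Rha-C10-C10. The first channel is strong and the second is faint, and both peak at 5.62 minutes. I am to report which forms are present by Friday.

That shared retention time bothers me, since a real di-rhamnolipid normally elutes earlier. Electrospray can apparently attach rhamnose to a mono-rhamnolipid, and selective transitions cannot reject an ion made before the first quadrupole. I therefore can't count both, or assume that 668.4 is the parent.

I'll overlay the traces and inject both standards to check separation and see which matches 5.62 minutes. The mechanism is only inferred, so I'll also watch the 668.4 channel while running pure mono-rhamnolipid at a similar concentration. Meanwhile, I'm recording putative Rha-C10-C10 with a suspected source artifact.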